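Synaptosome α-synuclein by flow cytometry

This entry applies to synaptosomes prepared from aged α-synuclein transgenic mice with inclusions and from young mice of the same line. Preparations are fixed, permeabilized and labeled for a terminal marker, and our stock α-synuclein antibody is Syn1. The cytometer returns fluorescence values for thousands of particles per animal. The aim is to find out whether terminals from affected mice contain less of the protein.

Most people would first draw a Syn1-positive gate and compare percentages. That can exaggerate depletion, because aggregates may shield residues 91–99 and slightly dimmer particles slip out of the gate.

1. Split every preparation, staining one tube with Syn1 and another with a C-terminal antibody. This matters most, since an epitope outside the fibril core may stay accessible. Separate tubes prevent cross-detection.
2. Select events by the terminal marker, so that faint α-synuclein staining cannot exclude them.
3. Gate each antibody against its own negative control, ideally knockout synaptosomes, because backgrounds differ. Lock those gates across groups.
4. Compare positive fractions in young mice, where a mismatch suggests unequal sensitivity.
5. Average background-subtracted fluorescence per mouse, the true replicate. Report 100 × (1 − affected mean / young mean) for both antibodies ahead of percentages, which depend on gate placement.
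6. Accept depletion when both signals fall. Flag additional Syn1 loss as possible masking, since those particles may retain protein.
7. Repeat the analysis with shifted gates, because evidence for masking is slight and comes from sections.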